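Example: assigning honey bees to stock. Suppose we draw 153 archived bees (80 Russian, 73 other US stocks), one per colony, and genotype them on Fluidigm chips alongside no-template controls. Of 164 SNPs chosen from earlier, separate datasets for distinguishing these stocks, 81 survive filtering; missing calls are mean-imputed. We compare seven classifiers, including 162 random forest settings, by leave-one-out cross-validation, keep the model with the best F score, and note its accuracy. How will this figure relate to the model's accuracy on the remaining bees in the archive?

The main concern is that the same 153 bees both choose the winning model and supply its accuracy. Leave-one-out validation keeps each bee out of its own fit, but not out of the choice among models, so the winner benefits from some luck. That benefit would be large if the signal were weak and the candidates made largely independent errors. Here, the 162 forest settings are close relatives using the same 81 markers, already chosen to distinguish these stocks. The competitive models should agree on most bees and differ on a few borderline ones. Each bee is worth 0.65 percentage points, so two or three lucky calls give roughly one to two points of optimism. For comparison, at an illustrative accuracy of 90 to 95%, the sampling standard error is already about two points.

Leakage during preparation is a second possibility. Selecting SNPs for their stock differences in these same bees could inflate accuracy substantially, but the markers came from separate datasets. Ordinary quality filtering and imputation with overall marker means use no stock labels, so their contribution should be negligible.

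Relatedness could also flatter the result if a held-out bee had nestmates in the training set. Taking one bee per colony removes that shortcut. Broader kinship within a stock is part of the intended signal and applies equally to the rest of the archive.

The cross-validated figure should therefore be a good guide to accuracy on the remaining archived bees, given a representative draw and the same genotyping procedure. The two should agree within a few percentage points. A slight optimism is expected on average, but it is small enough that the remaining bees could score either a little lower or a little higher.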